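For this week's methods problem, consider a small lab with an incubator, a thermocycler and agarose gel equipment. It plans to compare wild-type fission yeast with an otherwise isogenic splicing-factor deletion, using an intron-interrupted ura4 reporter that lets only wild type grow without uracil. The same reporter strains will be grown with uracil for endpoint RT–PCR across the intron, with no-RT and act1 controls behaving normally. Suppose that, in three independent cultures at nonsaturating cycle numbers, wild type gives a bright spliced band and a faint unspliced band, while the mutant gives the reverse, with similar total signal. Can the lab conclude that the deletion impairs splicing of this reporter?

We begin with the growth phenotype, which alone would be ambiguous, since failure to grow without uracil could reflect poor transcription, export or translation of the reporter. The RT–PCR looks directly at the RNA, and because those cultures contain uracil, we are not comparing growing wild type with starving mutant cells.

Could the unspliced band be genomic DNA? It would be the same size, but the clean no-RT controls dispose of that. Could the mutant simply yield less RNA or transcribe the reporter less? Normal act1 and similar total signal argue against both, and neither would by itself reverse the proportions of two products within one lane.

Next we consider whether endpoint PCR is quantitative enough. The shorter, spliced product may amplify more efficiently, and the longer one binds more dye per molecule, so band brightness will not give us an exact percentage spliced. However, both strains have the same amplicons and primers, so those biases act in the same direction in each. With nonsaturating cycles and three independent cultures, they cannot plausibly produce a reciprocal switch. We do not need qPCR to establish the direction of a change this large.

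What about RNA stability? If the deletion merely stabilized unspliced RNA, we would expect that band to increase while the spliced message persisted and the strain continued to grow without uracil. If it merely destabilized the spliced message, we would expect the total to fall. Instead, precursor rises as product falls, and Ura4 function is lost. A decay explanation needs two opposing changes that happen to balance, whereas reduced splicing predicts all of this from the loss of a splicing factor in an otherwise isogenic strain.

Whether the factor acts directly on this intron, or affects other introns, lies beyond the claim being made. The lab can conclude that the deletion impairs splicing of this reporter, with little risk of being misled and no further experiment needed.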